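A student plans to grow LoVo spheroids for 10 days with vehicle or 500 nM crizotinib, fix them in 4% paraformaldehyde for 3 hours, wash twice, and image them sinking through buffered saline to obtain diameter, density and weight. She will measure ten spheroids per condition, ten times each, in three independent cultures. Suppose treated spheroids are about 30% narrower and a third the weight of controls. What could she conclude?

I picture a spheroid spending ten days growing with or without crizotinib, so its size is established before it is harvested. In fixative, its outer cells stop working within minutes and its core follows. Over three hours its proteins crosslink, its membranes become leakier and some water shifts. The washes remove small solutes, and it then sinks through saline as a fixed object that can no longer grow or respond.

Could fixation create the difference? It would have to shrink treated spheroids about 30% more in diameter than controls, removing two thirds of their relative volume. I would expect roughly a few percent to ten percent, mostly shared by both groups, so that isn't a credible explanation. It could matter for a subtle density difference or for absolute live values.

I also wonder whether the weight tells me anything separate. Cubing 0.7 gives 0.34, so a third of the weight is just what the smaller volume predicts. Weight is calculated from volume and density, and spheroids are only slightly denser than water, so this agreement is neither independent confirmation nor evidence of looser packing.

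I think she can conclude that 500 nM crizotinib yields substantially smaller LoVo spheroids, with about a third of the control volume and mass after ten days. Any change in compactness must be judged from the density values themselves, and these measurements don't distinguish slower proliferation from greater cell death or poorer aggregation.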